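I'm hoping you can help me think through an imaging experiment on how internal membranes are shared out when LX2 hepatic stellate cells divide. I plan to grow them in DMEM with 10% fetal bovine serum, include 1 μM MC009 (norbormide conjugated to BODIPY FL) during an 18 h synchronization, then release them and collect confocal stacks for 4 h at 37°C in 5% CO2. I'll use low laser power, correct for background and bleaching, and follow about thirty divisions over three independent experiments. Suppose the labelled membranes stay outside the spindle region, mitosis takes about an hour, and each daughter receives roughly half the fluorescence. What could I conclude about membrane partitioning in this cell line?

The signal begins as a lipophilic probe in the medium, where some binds serum proteins and the rest enters cells and partitions into internal membranes. Over 18 h, the endoplasmic reticulum will probably hold much of it, with contributions from other organelles and any lipid droplets. The measurement therefore describes a pooled set of labelled structures.

Once inside, the probe could injure the cells, particularly over such a long exposure. However, norbormide's marked toxicity is largely specific to rats, LX2 cells are human, and 1 μM is a modest concentration. Damage sufficient to distort partitioning should produce arrest, prolonged mitosis, blebbing or failed cytokinesis. Completed divisions lasting about an hour argue strongly against that, and an unlabelled synchronized culture would confirm that the proportion dividing is similar.

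After release, some probe will return to the medium, and some will move between membranes because it is not covalently attached. Loss to the medium affects both daughters similarly and largely cancels in their ratio. Exchange means that fluorescence reports how much stainable membrane is present, rather than the history of particular membrane molecules. That still suits this question, since a daughter receiving more membrane would hold more probe. Measuring just after cytokinesis limits any contribution from new growth.

At the microscope, fluorescence could be left outside the stack as cells round up. Stacks covering the full height of both daughters, summed without saturated pixels, should keep this error far below what would conceal a substantial asymmetry.

The supported conclusion is that MC009-labelled membranes in dividing LX2 cells are excluded from the spindle region and shared approximately equally between daughters, consistent with the usual behaviour of mitotic endoplasmic reticulum. Each division should be reported as one daughter's fraction of the pair's total. The result does not establish equal inheritance of every organelle or an active balancing mechanism, since dispersed membranes and symmetric cleavage would suffice.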